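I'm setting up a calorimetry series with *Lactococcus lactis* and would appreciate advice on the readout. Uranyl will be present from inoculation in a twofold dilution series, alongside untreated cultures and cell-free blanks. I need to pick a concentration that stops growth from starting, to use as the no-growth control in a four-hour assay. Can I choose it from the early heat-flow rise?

Yes, you can. Early readings mislead when a culture grows normally at first and is suppressed later, as happens with uranyl in one *L. lactis* strain. You want a dose at which growth never gets going, so there will be no later phase to examine.

Subtract the blanks, confirm that untreated cultures show a clear exponential rise, and estimate early growth rates across the series over your four-hour window. Choose the lowest concentration at which no replicate shows growth, and use that as your control.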